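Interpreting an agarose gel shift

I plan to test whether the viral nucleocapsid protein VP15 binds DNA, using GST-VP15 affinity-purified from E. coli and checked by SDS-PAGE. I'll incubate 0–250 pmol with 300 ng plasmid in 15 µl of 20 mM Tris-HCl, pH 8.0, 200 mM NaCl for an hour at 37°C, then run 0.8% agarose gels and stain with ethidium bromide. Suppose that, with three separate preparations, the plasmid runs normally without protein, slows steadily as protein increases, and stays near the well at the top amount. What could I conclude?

If your conclusion later proved wrong, the cause would have to be something that rises with every addition of protein, which neither the protein-free lane nor three similar preparations would expose. The candidates are GST, sheer protein load and a contaminant.

Your top amount is about 17 µM, or roughly 10 µg of fusion protein. To mislead you, the tag or that load would have to hold nearly all the plasmid close to the well. GST is soluble, slightly negative at pH 8 and has no appreciable affinity for DNA, and 200 mM NaCl discourages weak electrostatic sticking. Under 1 mg/ml of non-binding protein also adds little viscosity and should not obstruct 0.8% agarose. A GST-only lane at 250 pmol is a cheap confirmation, but I would expect it to run normally.

A bacterial DNA-binding protein could escape notice on SDS-PAGE. However, a 1% contaminant would supply only about 100 ng against 300 ng of plasmid. That might cause a slight shift, but is unlikely to immobilise it all. VP15, a highly basic nucleocapsid protein present in ample quantity, is a much better explanation.

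You could reasonably conclude that VP15, as a GST fusion, binds plasmid DNA in vitro, with progressive slowing as more protein loads onto each molecule. The material near the well represents heavily coated or aggregated protein–DNA complexes. The gel would not establish sequence specificity, a binding constant or a packaging role in the virus.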